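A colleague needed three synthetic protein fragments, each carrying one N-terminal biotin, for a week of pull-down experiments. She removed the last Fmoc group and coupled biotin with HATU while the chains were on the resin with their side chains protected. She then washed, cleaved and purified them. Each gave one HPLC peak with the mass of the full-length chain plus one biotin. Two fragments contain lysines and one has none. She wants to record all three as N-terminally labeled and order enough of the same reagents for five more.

The biotin went on while the side chains were still protected, so the terminal amine was the only group available for coupling. Her reading of the spectra is sound.

A single added mass leaves the site in doubt when an unprotected protein is labeled in solution with a reagent that merely prefers the N-terminus, such as a 2-pyridinecarboxaldehyde. Other sites can then compete, and the intended adduct can reverse while a misplaced one survives. That situation calls for screening several reagents on each protein and following label loss. Here, protection fixed the site, the excess reagent was washed away before the side chains were uncovered, and the linkage is an ordinary amide that is stable in pull-down buffers. She has no need for a reagent screen, site mapping or a linkage stability series.

She can place the order and make the next five in the usual way:

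1. Assemble each chain with standard side-chain protection, remove the final Fmoc group with 20% piperidine in DMF, and wash well.
2. Couple an excess of biotin using HATU and base. Biotin dissolves poorly in DMF alone, so add some DMSO if necessary.
3. Test a few beads for free amine with ninhydrin, or with chloranil for a terminal proline. Repeat the coupling if the test is positive.
4. Wash the resin thoroughly, then cleave and deprotect with the usual trifluoroacetic acid mixture.
5. Purify by reversed-phase HPLC and confirm a mass about 226 Da above that of the unlabeled chain.
6. Freeze-dry the product and store it in frozen aliquots.

The three fragments already made can be recorded as N-terminally biotinylated and used as planned.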